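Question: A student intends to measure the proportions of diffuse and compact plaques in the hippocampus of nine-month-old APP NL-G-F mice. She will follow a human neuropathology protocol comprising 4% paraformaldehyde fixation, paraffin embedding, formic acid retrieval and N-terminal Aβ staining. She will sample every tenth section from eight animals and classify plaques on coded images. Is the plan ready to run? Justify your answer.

Model answer: The method has been transferred from one material to another, and the outcome is a physical form that the method could alter. Conditions tolerated by a robust specimen may disrupt a more delicate one, moving objects systematically from one category into another.

Human plaques withstand this kind of treatment, but knock-in plaques tend to emerge looking diffuse. Having formed rapidly, they are probably not fixed firmly enough to resist the acid. The student would overestimate the diffuse fraction by an unknown amount, however carefully she sampled.

She should first replace paraformaldehyde with Bouin's or Davidson's fluid, both of which give solid plaques. Davidson's combines 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3, and the brain should enter it directly after saline perfusion and stay for one day. A few animals should contribute a paraformaldehyde hemisphere for comparison under identical imaging. She should also check dense cores with thioflavin S on adjacent sections that receive no formic acid, and should not count diffuseness seen only after paraformaldehyde as a property of the mice.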